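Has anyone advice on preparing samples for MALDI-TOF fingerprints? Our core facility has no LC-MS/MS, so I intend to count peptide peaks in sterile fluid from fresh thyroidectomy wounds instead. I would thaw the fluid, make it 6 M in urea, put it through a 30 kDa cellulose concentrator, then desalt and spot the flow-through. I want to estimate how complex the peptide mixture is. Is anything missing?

Your fluid meets the membrane with only urea in it. For acute wound fluid, that gives fewer gel bands and LC-MS/MS identifications than including 0.05% RapiGest. The shortfall arises in preparation, so MALDI will probably inherit it, although the gain in peak counts is unproven. Start by incubating for 30 minutes in 6 M urea with 0.05% RapiGest, then filter, acidify to break down the detergent, and desalt. Spot one urea-only preparation for comparison. Use the RapiGest extracts for your estimate, and redo any sparse urea-only sample before calling it simple.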